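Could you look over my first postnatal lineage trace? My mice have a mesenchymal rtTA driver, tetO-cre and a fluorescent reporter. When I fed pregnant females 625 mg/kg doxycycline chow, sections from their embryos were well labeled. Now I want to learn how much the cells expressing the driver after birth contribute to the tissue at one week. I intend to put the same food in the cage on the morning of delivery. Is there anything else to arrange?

Yes, arrange to inject the pups. Your embryos received drug across the placenta, whereas newborns would rely on milk and probably get too little. The resulting gaps in labeling could make an important lineage look minor. Giving the mother an injection does not bypass milk.

Use ordinary food throughout pregnancy. On the day of birth, weigh the pups and give each a single intraperitoneal injection of 100 mg/kg doxycycline. At 10 mg/mL in sterile saline, that is 10 µL per gram. Choose a 30-gauge or finer needle and check that the fluid stays in. Start your medicated chow that day and continue until P7, remembering that cells can acquire the label all week.

Before interpreting contribution, measure what proportion of cells expressing your driver gene carry the reporter, and confirm that labeling is rare in undosed mice of that genotype.

Support for injection is limited to a qualitative observation in Pdgfra-expressing lung cells. Your driver may behave differently, so pilot chow with and without the pup injection and compare coverage.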